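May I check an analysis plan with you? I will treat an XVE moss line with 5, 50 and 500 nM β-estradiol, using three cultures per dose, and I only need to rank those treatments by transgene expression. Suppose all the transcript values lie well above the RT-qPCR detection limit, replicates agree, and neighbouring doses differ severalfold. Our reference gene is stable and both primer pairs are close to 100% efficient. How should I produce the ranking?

Use the RT-qPCR values directly. Phenotype is needed to separate doses when transcripts sit near the detection limit, as they can during sub-nanomolar rescue in moss. Your supposed signals are comfortably measurable and severalfold apart, so that difficulty does not arise.

For each culture, calculate ΔCt as transgene Ct minus reference Ct. Subtract the mean ΔCt at 5 nM to get ΔΔCt, then calculate relative expression as 2^(−ΔΔCt). Show the individual cultures and rank the three treatments by their means.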